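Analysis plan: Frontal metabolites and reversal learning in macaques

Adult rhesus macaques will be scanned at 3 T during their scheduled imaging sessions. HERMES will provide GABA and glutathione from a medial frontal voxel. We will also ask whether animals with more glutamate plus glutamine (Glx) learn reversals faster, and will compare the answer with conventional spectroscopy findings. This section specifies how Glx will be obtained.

We will acquire same-voxel short-echo-time PRESS as the primary Glx measure. In human adolescents and young adults at 3 T, neither HERMES sum nor GABA difference Glx reliably ranks individuals as PRESS does, and rescaling cannot change their order. That finding may not extend to macaques, and laboratories' results differ, so we will calculate each HERMES estimate's Spearman correlation with PRESS across our animals, with confidence intervals. Only a convincingly strong correlation will justify later substitution, and only for ranking. Learning speed will be tested against the PRESS values.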